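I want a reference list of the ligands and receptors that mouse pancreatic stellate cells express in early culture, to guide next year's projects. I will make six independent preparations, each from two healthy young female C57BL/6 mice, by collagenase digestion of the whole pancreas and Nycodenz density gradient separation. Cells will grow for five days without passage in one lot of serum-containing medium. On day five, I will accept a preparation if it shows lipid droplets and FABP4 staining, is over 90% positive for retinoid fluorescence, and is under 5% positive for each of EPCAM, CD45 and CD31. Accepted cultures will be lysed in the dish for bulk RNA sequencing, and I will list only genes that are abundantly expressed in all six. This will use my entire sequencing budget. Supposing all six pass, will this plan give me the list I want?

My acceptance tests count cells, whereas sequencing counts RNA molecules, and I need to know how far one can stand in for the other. Even the cell count may mislead me. There is some experimental evidence from these gradients that the mesothelium covering the pancreas can co-purify with stellate cells, and that the mixture can pass every test I have listed, including retinoid fluorescence. Its share is poorly established, but may reach about a third. At that level, a mesothelial ligand at 300 transcripts per million would appear at about 100, assuming similar RNA content per cell. It could do so in all six preparations, since they share one method. Six passes would therefore not establish that my list belongs to stellate cells.

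I will measure the mixture while the sequencing money is still unspent, by co-staining a day-five aliquot of each culture for mesothelial GPM6A and fibroblast SCA1. There is no validated cutoff, so I will start by asking for at least 90% SCA1-positive fibroblasts and under 5% GPM6A-positive cells. If the cultures meet that, I can lyse them in the dish. Otherwise, I will sort all six for retinoid-positive, SCA1-positive cells, excluding F4/80, CD45 and CD31, restain a sample to confirm that the mesothelium is depleted, and build the list from the sorted cells.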